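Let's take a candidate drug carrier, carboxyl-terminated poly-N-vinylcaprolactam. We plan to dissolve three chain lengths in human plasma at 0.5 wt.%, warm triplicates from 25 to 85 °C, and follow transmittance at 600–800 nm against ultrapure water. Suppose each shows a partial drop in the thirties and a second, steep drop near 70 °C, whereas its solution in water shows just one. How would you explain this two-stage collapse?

Transmittance records scattering by everything in the cuvette, so each component needs considering before both drops are assigned to the polymer. Poly-N-vinylcaprolactam normally dehydrates and clouds in the thirties, which fits the first drop. Plasma salts, protein binding and ionisation of the carboxyl ends can shift or soften that transition, and may keep the aggregates small enough to leave some light passing.

Plasma is also more than a solvent. It contains roughly 60 to 80 mg/mL of protein, against only 5 mg/mL of polymer. Fibrinogen precipitates in the mid-fifties, and albumin and immunoglobulins unfold and aggregate through the sixties and seventies. At these concentrations, heated plasma becomes strongly turbid and can gel. Aggregation of only a fraction of that protein would produce a steep drop near 70 °C. Reading at 600–800 nm avoids most pigment absorption but does not avoid scattering, and the water reference subtracts none of it.

The remaining handling effects are smaller. Loss of carbon dioxide raises the pH, the anticoagulant alters the ionic composition, and evaporation or bubbles can disturb hot readings. These could move a transition or add noise, but are unlikely to create a large, reproducible step. The cuvette surface adds little beyond a place for coagulum to stick. A second drop at the same temperature for all three chain lengths, absent in water, points to the plasma they share.

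The likeliest explanation is therefore one polymer transition in the thirties, followed by heat coagulation of plasma proteins. The curves do not establish a two-stage polymer collapse. Polymer-free plasma from the same batch should be run through the identical ramp, where it should show the high-temperature drop by itself. Cooling from about 42 °C should largely reverse the first drop, whereas turbidity formed at 85 °C should persist. The polymer might modify protein aggregation, but only the first transition bears on its behaviour at body temperature.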